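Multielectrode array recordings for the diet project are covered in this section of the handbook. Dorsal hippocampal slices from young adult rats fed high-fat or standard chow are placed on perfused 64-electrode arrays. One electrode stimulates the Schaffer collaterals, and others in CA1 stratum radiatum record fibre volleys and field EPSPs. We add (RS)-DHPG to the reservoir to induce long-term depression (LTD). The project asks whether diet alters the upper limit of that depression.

1. Allocate each slice to vehicle or 10, 30, 100, 300, 1,000 or 3,000 µM. If only one dose is affordable, choose 1 mM. The familiar 100 µM lies near the dorsal EC50 of roughly 120 µM, so it misses about half the available LTD and mixes sensitivity with capacity.
2. Dissolve the drug freshly in saline and check the pH, because aqueous stocks can appreciably dilute the bath.
3. Match slice position and cutting method, since both affect LTD.
4. Collect input/output curves before the ten-minute application and 40 minutes into washout. Regress EPSP slope on volley amplitude to control for recruitment, then take LTD (%) = 100 × (1 − final gradient / initial gradient). Average within slices, because neighbouring electrodes are not independent.
5. Fit Hill curves with free slopes. Compare maxima and EC50 values in separate extra sum-of-squares F tests, as diet could shift either.
6. Require a well-constrained plateau with similar LTD at 1 and 3 mM, because these concentrations have had little validation.
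7. Verify steady volleys and prevention by combined mGlu1 and mGlu5 antagonists, since millimolar selectivity is untested.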